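A protein purifier naturally trusts the neat peak and discards the big material. But neat trimers of the scaffold gephyrin won't hold a shortened version of their partner, collybistin, through a sizing column in plain buffer. Larger assemblies will, as will trimers given brain lipids, probably through a gephyrin self-contact.

Mass spectrometrists tidy up too, by pruning proteins' sugar chains. In one antitrypsin variant, pruning cancels the boost that a fucose gives to elastase binding. The fucose is still attached, but probably acted through the lost ends. In each case, simplification removes something that binding relied on.

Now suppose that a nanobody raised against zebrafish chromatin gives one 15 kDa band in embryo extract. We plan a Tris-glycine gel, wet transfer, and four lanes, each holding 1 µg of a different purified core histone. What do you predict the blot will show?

Be ready for four empty lanes. Each histone is our tidied preparation, and its partner is what we threw away. If the epitope needs both, we will wrongly exclude histones altogether.

You may object that the band was already denatured. Yet a nanobody can give that single band and bind only the H2A–H2B heterodimer, probably because the overlapping chains reassemble as detergent washes out. So put H2A with H2B, and H3 with H4, beside the singles, at unchanged amounts. When only a pair responds, seek two confirmations. Soluble partner should restore signal to a blotted single histone, and ELISA should detect the complex but neither member.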